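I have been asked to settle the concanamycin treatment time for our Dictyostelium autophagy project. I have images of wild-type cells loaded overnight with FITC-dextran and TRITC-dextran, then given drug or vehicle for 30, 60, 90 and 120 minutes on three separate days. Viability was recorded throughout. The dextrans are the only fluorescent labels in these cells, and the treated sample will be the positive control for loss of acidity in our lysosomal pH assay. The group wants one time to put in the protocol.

I should take the earliest time at which the wild-type lysosomes are clearly and reproducibly neutralized and the cells still look healthy. The images I have are enough for that.

I did pause over whether we need an atg1 knockout. We would if we were counting GFP-Atg8 puncta to measure flux. Prolonged inhibition can add reporter aggregates or other labeled structures that get counted as autophagosomes, so the exposure has to end before an autophagy-null strain starts responding. But our cells contain only dextrans, and the sample only has to show lost acidity. Nothing in that signal will be attributed to autophagy, so a knockout would set no useful limit.

I will go ahead in the ordinary way.

1. I will confirm that the drug and vehicle images share acquisition settings and that neither channel is saturated.
2. I will outline compartments in the TRITC channel, which stays bright in acid, and subtract background from both channels.
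3. I will calculate the FITC/TRITC ratio for each cell. Acid quenches FITC, so neutralized compartments regain green fluorescence and look yellow in the overlay.
4. I will average the cells within each day, treatment and time, then compare drug with its matching vehicle, treating the days as replicates.
5. I will rule out any time at which the cells deteriorate or viability falls.
6. From the remaining times, I will choose the first at which the ratio is well above vehicle on every day and is close to its plateau. If none qualifies, I will adjust the dose and repeat the series.

The protocol will give that time together with the dose and medium, and describe it as the positive control for the pH assay.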